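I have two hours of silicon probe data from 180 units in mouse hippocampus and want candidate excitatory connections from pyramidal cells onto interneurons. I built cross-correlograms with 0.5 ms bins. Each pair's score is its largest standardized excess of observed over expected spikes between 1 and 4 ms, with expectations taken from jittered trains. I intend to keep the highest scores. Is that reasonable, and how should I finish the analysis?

Yes, your ranking suits the question. A list of top scorers can mislead when it comes from mutual information or transfer entropy, because those measures also reward a spike that predicts silence. Anticorrelated, mostly unconnected pairs can then crowd the list and must be separated by correlation sign. Your score measures an excess over expectation, so a deficit cannot earn a high value. You also already search the plausible delays at fine resolution. Go ahead with the usual correlogram analysis.

1. Check unit quality. Inspect refractory periods and waveform stability, and remove duplicate units. Be cautious near zero lag for units sharing channels, where overlapping spikes are often missed.
2. Fix the jitter interval before examining candidates. It should be wide enough to disrupt a synaptic peak while preserving slower changes in firing rate.
3. Score each jittered surrogate exactly as you scored the data, including taking the maximum between 1 and 4 ms. This accounts for searching several bins.
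4. Calculate a one-sided p-value as (1 + b)/(1 + B), where b of the B surrogates score at least as high as the real pair. Generate enough surrogates to resolve small values, then control the false discovery rate across pairs.
5. Inspect the surviving correlograms. Look for a narrow peak that follows the pyramidal spike after a short delay. A broad peak centred on zero suggests shared input.
6. Estimate transmission probability by summing the excess counts in the peak and dividing by the number of source spikes.
7. Confirm that the peaks appear in both halves of the recording.

Report the survivors as putative connections, since tightly timed common input can mimic a synapse. Weak or rarely used synapses may leave no detectable peak.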